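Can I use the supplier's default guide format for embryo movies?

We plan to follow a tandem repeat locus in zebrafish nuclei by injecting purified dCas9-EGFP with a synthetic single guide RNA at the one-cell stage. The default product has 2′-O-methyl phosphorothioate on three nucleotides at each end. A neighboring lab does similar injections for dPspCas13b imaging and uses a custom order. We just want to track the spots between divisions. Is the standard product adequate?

Best answer: Copying your neighbors' order in a hurry could remove useful protection to solve a problem you do not have. The standard product is appropriate.

Their caution applies to Cas13. Those short guides have a spacer at one end and a direct repeat, which the protein must recognize, at the other. A dye on the 3′ repeat of a PspCas13b guide can stop labeling, so modifications go on the spacer end. Your protein is dCas9. Its single guide ends in a tail beyond the essential scaffold, and protection at both termini is routine and well tolerated.

You can proceed in the ordinary way.

1. Choose a spacer that matches many copies of the genomic repeat, with the appropriate PAM beside each site. Check for matches elsewhere in the genome.

2. Order the single guide with the default three protected nucleotides at each end. Order a non-targeting guide with the same chemistry.

3. Dissolve the RNA under RNase-free conditions. Mix it with dCas9-EGFP at a slight molar excess of guide, and allow about ten minutes at room temperature for assembly.

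4. Inject about 1 nL at the one-cell stage. Try a few concentrations, because unbound fluorescent protein adds background, and keep uninjected siblings to check development.

5. Collect z-stacks once the cell cycles lengthen, using the lowest illumination that allows tracking. Look for compact nuclear spots that are absent with the non-targeting guide, and disregard large nucleolar accumulations.

6. Confirm the locus by DNA FISH, and check that the number of spots is plausible for its copy number and the stage of the cell cycle.

If the signal is weak, examine the spacer choice, the number of binding sites and the protein dose. Nothing in your setup calls for leaving one end of the guide bare.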